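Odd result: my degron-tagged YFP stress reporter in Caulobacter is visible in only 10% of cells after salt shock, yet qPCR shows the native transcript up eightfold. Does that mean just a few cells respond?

Not necessarily. More likely, many cells respond and only the brightest clear your detection limit, because the degron keeps YFP levels low. An eightfold average could also come from 10% of cells inducing about seventyfold, and qPCR cannot distinguish the two.

First, measure background-subtracted intensity in every cell, comparing shocked, unshocked and YFP-free samples. A shift of the whole distribution indicates a broad response, while a separate bright peak suggests a real subset, although a weak shift could still be hidden.

Then consider these explanations:

- You may have missed the peak, since YFP matures after the transcript appears and is then degraded. Image every 10 to 15 minutes for two hours, keeping the same salt concentration in the pad.
- Salt may suppress the signal by slowing translation or, with older YFPs, through chloride quenching. Shock a constitutive YFP strain to check.
- The bright cells may simply degrade YFP poorly. See whether they keep growing and whether they share a cell cycle stage.

The most useful next strain is the same fusion without the degron, ideally using mVenus. If most cells then brighten, the 10% reflected the reporter. Before claiming that only a few respond, confirm it with single-molecule FISH against the native transcript.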